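It is easy to misread dark cells as uninfected. Mouse tumour cells given a therapeutic adenovirus can take it up and make an early viral protein, yet stall before producing its fluorescent reporter.

A zero on a rotating rod misleads too. Rats recovering from spinal injury may be able to hold on but decline to try. Each score hides a second requirement.

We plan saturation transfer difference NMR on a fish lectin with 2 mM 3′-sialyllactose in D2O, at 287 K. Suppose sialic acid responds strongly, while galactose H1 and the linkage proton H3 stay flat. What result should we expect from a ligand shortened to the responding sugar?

Any forecast here rests on a negative, and negatives are ambiguous wherever a signal needs two things to be true.

- Entry and motor ability correspond to galactose contact.
- Reporter production and willingness correspond to having a resolved, nonexchangeable proton near the protein.
- Dark cells and zero scores correspond to flat peaks.

Expecting unchanged binding could therefore understate the motif. The shortened ligand may bind, or may give nothing.

Galactose can be silent even at H3 while providing roughly 30% of the interface. Decide by running sialic acid's α-methyl glycoside and 6′-sialyllactose alongside the parent, all at 2 mM with 50 µM protein. Three positives mean that sialic acid suffices. If only the parent responds, α2,3-linked galactose is probably required.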